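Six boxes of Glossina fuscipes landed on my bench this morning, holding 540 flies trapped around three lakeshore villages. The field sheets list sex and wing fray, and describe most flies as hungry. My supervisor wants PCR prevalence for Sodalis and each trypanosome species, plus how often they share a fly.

Ordinarily I would lyse everything, but then old meals would pass for infections. Even hungry flies may hold ingested trypanosome DNA, since abdomens reportedly keep it for up to eight days, while heads lose it within one.

My tubes will get just the head and proboscis, each cut with a clean new blade. That still covers Sodalis, T. congolense, T. vivax and T. brucei, which should be much commoner than dissection figures imply. Because the timings are tentative, I am saving bodies for a paired spot check. I will call the results head positivity, knowing that purely midgut infections go unseen.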